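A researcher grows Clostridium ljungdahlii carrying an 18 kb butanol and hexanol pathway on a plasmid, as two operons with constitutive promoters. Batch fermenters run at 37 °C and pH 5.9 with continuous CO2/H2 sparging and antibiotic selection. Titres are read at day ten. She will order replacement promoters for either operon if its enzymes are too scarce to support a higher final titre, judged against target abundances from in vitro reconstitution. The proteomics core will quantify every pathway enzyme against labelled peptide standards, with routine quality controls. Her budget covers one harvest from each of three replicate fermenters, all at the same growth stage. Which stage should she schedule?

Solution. The harvest has to show whether enzyme supply is adequate during the period that limits the day-ten titre. Mid-exponential phase is the customary choice because cultures are reproducible then, and constitutive promoters seem to make timing unimportant. However, constitutive only means that no inducer is required. Expression still depends on the cell's transcription, translation and energy supply.

Consider first what the gas does. CO2 and H2 support growth on a very small ATP margin, and continuous sparging keeps substrate available after growth stops. This organism generally makes mostly acetate while growing and shifts towards alcohols as growth slows and acids accumulate. Much of the productive time in a ten-day batch is therefore likely to fall in stationary phase, when synthesis declines and unstable foreign enzymes may go unreplaced. An exponential sample could meet every target and wrongly clear an operon whose products later become scarce.

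Sparging also strips some alcohol, but that lowers the measured titre without changing when enzymes should be counted. Antibiotic selection may weaken with time, allowing cells to lose a burdensome 18 kb pathway. Loss through segregation requires division, though, so sampling shortly after growth ends should add little to whatever has already occurred. Neither consideration justifies an early harvest.

Waiting until day ten has the opposite weakness. By then production may have ended, and death and proteolysis could depress every enzyme, prompting an order for promoters that would fix nothing. The useful sample lies late enough to reveal a decline after growth, but early enough that the cells are still metabolising and more enzyme could still make more product.

She should schedule all three harvests in stationary phase, about two days after each fermenter's optical density levels off, and compare those abundances with her targets. Any replacement promoter should then be chosen for activity at that stage. The case for stationary phase is strong, while the two-day offset is a judgement, since no production time course is given.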